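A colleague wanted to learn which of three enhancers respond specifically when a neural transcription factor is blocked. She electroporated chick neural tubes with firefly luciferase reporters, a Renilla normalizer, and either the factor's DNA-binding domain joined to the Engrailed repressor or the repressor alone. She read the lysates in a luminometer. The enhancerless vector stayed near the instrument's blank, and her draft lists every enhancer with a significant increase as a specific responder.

That list is premature. Such fusions can raise unrelated enhancers too, sometimes about 2- to 4-fold, and a nearly silent vector cannot reveal this. She should run a measurably active enhancer from an unrelated neural tube cell type, outside the factor's control, in the same backbone under both effectors. For each reporter, she should divide normalized luminescence with the fusion by that with the repressor alone. A candidate qualifies only if it rises significantly and its ratio clearly exceeds the unrelated enhancer's in independent experiments. Luminometry needs its own background estimate, since that rough range comes from cell counts.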